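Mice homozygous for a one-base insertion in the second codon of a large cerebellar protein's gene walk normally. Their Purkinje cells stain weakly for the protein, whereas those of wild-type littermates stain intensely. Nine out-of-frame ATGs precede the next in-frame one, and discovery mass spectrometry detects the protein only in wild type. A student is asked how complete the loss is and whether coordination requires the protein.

1. What is the usual analysis, and why does it fall short?

One would normally call the mutant's staining background, which assumes the very loss being tested. Such alleles can still yield protein, probably from a downstream start, despite many intervening out-of-frame ATGs. Discovery mass spectrometry can miss that product. Up to about a tenth of normal might remain, although this guide comes from a single protein and other genes may leak more or not at all.

2. Which experiment decides the matter?

Obtain an independent whole-gene deletion, verify its structure and confirm that it lacks the transcript. Stain sections from all three genotypes together, adding overexposed views of Purkinje cells. From unsaturated mean intensities, calculate (mutant − null)/(wild type − null). A reproducible excess over the null indicates residual protein, while no difference justifies calling the staining background.

3. Does normal walking show that the protein is dispensable?

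It does not, because a small remainder might be sufficient. Test coordination in the null, and meanwhile describe the insertion mice as having strongly reduced expression.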